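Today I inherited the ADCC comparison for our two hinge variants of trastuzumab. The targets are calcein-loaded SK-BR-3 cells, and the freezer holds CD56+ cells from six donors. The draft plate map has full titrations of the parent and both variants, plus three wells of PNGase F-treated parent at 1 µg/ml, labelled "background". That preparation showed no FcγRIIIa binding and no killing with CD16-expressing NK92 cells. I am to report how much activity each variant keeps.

Those three wells worry me. Donor cells can respond to around a hundredth of the antibody that NK92 cells need, so neither earlier test shows that this preparation is silent here. I should expect a weakened antibody, shifted roughly 200-fold rightward and reaching perhaps 40% of the parent's lysis at the very dose on the map. Subtracting that would lower my plateaus and turn low doses negative.

I'll titrate it beside the others within each donor, tenfold from 0.0001 to 1,000 ng/ml, using five overnight-rested effectors per target for three hours. My baseline will be effectors plus targets without antibody.

I'll calculate 100 × (sample − spontaneous release)/(maximum − spontaneous release), subtract baseline lysis and fit four-parameter logistic curves. Then I can compare log EC50 differences and maximum lysis ratios within donors. If the treated parent never plateaus, I'll give its top-dose lysis and its concentration shift at equal lysis.

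Should it kill, I'll try CD16 blockade and check purity, since about 0.5% undigested antibody could explain such a shift. I'll call it silent only where it matches baseline.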